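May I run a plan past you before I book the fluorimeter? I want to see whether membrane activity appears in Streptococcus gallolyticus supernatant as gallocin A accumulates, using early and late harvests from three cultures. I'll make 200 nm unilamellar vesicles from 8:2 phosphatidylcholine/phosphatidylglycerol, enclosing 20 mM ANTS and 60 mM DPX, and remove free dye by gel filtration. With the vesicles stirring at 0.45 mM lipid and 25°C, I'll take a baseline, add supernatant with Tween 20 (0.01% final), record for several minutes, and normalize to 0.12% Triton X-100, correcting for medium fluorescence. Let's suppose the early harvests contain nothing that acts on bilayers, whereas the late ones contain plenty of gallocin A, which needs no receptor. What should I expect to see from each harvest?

DPX quenches ANTS while the two are trapped together, so fluorescence rises when leakage dilutes them. Gallocin A needs no receptor, so bare vesicles should respond. Could the Tween open them by itself? At 0.01% it is roughly 80 μM against 450 μM lipid, and only part enters the bilayer. That is well short of solubilizing them, and any slight leakage it causes would be shared by both harvests.

So I'd expect the early harvests to stay near baseline after medium correction. The late harvests from all three cultures should give a clear rise over seconds to minutes, reaching a dose-dependent fraction of the Triton signal. Go ahead and book it.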